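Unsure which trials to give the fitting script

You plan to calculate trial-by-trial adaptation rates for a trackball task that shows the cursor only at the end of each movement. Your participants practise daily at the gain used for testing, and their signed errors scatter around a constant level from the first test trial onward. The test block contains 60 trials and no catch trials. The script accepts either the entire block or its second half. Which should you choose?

Dropping early trials matters when people face an unfamiliar gain. Their early rate is lower than their late rate, and a run of shrinking, same-signed errors pulls the estimate down. Your participants are practised and their errors are flat from the outset, so halving the block would only cost precision.

Regress the change in error to the next trial on the current error, and reverse the slope's sign. Read this as an index, because uncorrected independent noise also scores near one. Give the script all 60 trials.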